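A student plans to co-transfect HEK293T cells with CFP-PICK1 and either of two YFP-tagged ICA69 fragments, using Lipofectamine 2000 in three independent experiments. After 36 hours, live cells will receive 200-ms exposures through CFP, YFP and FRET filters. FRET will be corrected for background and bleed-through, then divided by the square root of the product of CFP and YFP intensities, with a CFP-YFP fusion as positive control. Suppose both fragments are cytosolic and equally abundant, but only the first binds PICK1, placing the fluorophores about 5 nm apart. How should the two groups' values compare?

FRET falls off steeply with distance, following a sixth-power relationship. For CFP and YFP, transfer is roughly 50% efficient at 5 nm and only 1–2% at 10 nm. Subtracting background and bleed-through isolates sensitised YFP emission, and dividing by the square root of the two intensities' product reduces its dependence on expression level.

Could overexpression give the non-binding pair a similar signal? At a rough cytosolic concentration of 1–10 µM, molecules are typically tens of nanometres apart, too far for appreciable transfer. The tags' own affinity is also weak, with a dissociation constant of roughly 100 µM. Neither fragment is concentrated on a membrane, and their equal abundance gives both groups a similar small background, so this will not erase the difference.

The first fragment should therefore give clearly higher normalised FRET across the three experiments, while the second stays near zero. The first may well read below the CFP-YFP fusion, because only some CFP-PICK1 molecules will have a partner bound, whereas every fusion molecule carries its own acceptor.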